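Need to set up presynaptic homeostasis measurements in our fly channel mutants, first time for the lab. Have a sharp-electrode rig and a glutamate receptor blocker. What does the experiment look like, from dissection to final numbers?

You'll partially block the receptors and ask whether release rises to restore the EJP. I'm assuming your blocker is philanthotoxin-433, the standard choice. Run mutants and matched controls, each with toxin and vehicle.

Pin a wandering third instar loosely and slit it dorsally, leaving the CNS and guts in place. Incubate in 10 to 20 µM toxin for 10 minutes without stretching it, because stretching can prevent compensation. Then finish the fillet, cut the nerves, remove the CNS and rinse. Enough block persists for recording.

Record from muscle 6 in A2 or A3, in HL3 with 0.4 mM calcium and 10 mM magnesium, using 15 to 25 megaohm electrodes filled with 3 M KCl. Accept cells more negative than -60 mV with input resistance above 5 megaohms. Collect about 100 minis and 20 to 30 EJPs at 0.2 Hz, recruiting both axons with a suction electrode. Aim for 10 to 12 muscles from at least five larvae per group.

Divide mean EJP by mean mini amplitude for quantal content, correct for nonlinear summation, and express it relative to each genotype's vehicle group. In controls, minis should roughly halve while quantal content nearly doubles. Get that working first, then test for a genotype by treatment interaction. If mutants have low baseline release, repeat at higher calcium. For chronic homeostasis, use GluRIIA mutants instead.

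Gain-of-function calcium channel mutants can have enlarged, probably multivesicular minis, even in TTX or zero calcium, so you'd underestimate quantal content. If yours are enlarged, lower calcium for each group until about 80% of several hundred stimuli fail, leaving mostly single vesicles. Histogram the evoked amplitudes and divide your 0.4 mM EJP by the first peak above the failures instead.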